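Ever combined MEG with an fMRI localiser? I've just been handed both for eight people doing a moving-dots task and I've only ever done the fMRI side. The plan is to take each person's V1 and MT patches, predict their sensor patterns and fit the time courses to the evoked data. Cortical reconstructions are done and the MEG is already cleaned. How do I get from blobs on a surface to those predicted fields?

You need a forward model, which gives each cortical vertex's sensor pattern. In MNE-Python, coregister the MEG head points to each MRI, build a single-layer BEM and an oct6 white surface source space, and compute the forward solution with orientations fixed normal to the cortex.

Turn your blobs into labels on each native surface, keeping hemispheres separate. Sum the forward columns within each label, preserving their signs, to get four predicted fields. Apply the data's projections to these, whiten both fields and data with the baseline noise covariance, and solve by least squares at each time point.

Keep patches tight, because opposing sulcal walls cancel, especially in V1. Check the correlations between patterns too, since similar ones trade signal. With high SNR and little head movement, you can also see whether residuals shrink when each source points from its white vertex to the matching pial vertex, which may follow cortical columns better than the normal. If the fit is poor, extract label time courses from a minimum norm estimate instead.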